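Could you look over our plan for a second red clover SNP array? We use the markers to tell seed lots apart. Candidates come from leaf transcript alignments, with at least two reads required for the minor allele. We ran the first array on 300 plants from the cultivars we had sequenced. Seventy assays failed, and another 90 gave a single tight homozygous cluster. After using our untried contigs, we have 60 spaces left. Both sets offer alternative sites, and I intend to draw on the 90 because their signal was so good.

The detail that stands out is the single cluster across 300 plants from the discovery cultivars. Poor sampling is unlikely to explain it, so those predictions probably came from read errors or rare haplotypes. With a two-read threshold, the same pair of reads could be responsible for every candidate on such a contig. Good signal offers no protection against that.

Fill your 60 spaces from the 70 failed contigs instead. Failure usually seems to be confined to the assay site, so these should perform about like untried contigs and give roughly half again as many markers as your present choice.

Place each new assay away from the previous oligos. Prefer three or more minor-allele reads from different plants, accepting some bias towards common alleles, and then use design scores to choose. Return to the 90 only if you run out.

The size of this advantage is not well established, and dense variation in clover could make failures recur. Afterwards, check success and polymorphism rates for each contig history, with binomial confidence intervals.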